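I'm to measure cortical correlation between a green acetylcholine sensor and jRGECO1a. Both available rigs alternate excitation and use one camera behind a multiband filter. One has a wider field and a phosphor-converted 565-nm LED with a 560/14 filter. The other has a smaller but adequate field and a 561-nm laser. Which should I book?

Either camera accepts two emitters while I label each frame as one. Whenever sources share a channel, changes in one get credited to the other. In silk and tissue-matrix gels, fading matrix fluorescence makes crosslinking read low. My extra source would be the green sensor, whose light would dilute red ΔF/F and could inflate the very correlation I want.

So what could excite it during red frames? The phosphor LED has a second peak near 425 nm that can leak through its bandpass. The laser has none, so I'll book that rig. If I have to use the LED, I'll first add a 450-nm excitation longpass, and compare a green-only specimen with and without it, looking for more than ordinary transmission loss.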